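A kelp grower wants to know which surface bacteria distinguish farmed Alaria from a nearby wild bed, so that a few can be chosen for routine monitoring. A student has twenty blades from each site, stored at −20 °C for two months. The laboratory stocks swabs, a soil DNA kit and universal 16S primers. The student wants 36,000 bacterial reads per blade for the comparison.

**1. How should the bacteria be collected so that the sites can be compared?**

They should be separated from the kelp before lysis. Swabbing or grinding breaks host cells, and the primers amplify the released chloroplast DNA. With fewer bacterial reads left, a scarce taxon can seem absent from one site.

Thaw the blades, discard holdfasts and growth zones, and cut 1.5–5 g into even pieces. Submerge them in sterile phosphate-buffered saline with 1% BFR Peroxyvir, whose detergents and enzymes loosen biofilm that buffer alone barely shifts. Shake at 180 rpm and 25 °C for two hours. Spin at 300 × g for 15 minutes, transfer the liquid away from the debris, and spin that liquid at 10,000 × g for 10 minutes at 4 °C. Keep the pellet. Any substitute cleaner needs a pilot, because DNA from burst bacteria stays in solution.

**2. Should the student choose the kit that yields most DNA?**

No. Kelp is rich in alginate, and a concentrated extract containing inhibitors may sequence badly. Bead-beating soil kits also tend to bring more chloroplast reads. Start with the bead-free QIAamp Fast DNA Stool kit, even if the DNA is barely measurable. Run PCR on undiluted, tenfold-diluted and hundredfold-diluted extract, and purify further if only dilutions amplify. Sequence reagent blanks so that a contaminant does not become a monitoring target.

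**3. What must be settled before processing every blade?**

Support for this approach comes from few species, so compare candidate methods on triplicate Alaria pieces. Check detachment with SYTO9 staining before and after washing, if host fluorescence allows. Score bacterial reads, the fraction of taxa common to all replicates, and the chloroplast fraction, f. Order 36,000/(1 − f) reads, which is 40,000 if f is 0.10. Then treat both sites identically, because the recovery method itself shifts abundances.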